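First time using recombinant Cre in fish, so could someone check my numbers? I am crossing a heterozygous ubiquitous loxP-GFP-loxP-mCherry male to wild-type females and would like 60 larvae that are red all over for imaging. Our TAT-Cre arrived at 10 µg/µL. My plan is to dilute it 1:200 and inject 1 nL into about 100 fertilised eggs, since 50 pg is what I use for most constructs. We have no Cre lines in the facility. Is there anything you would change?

Best answer: Dilute 1:10. Your 50 pg is twenty times too little, and you would probably see only green fish. Nucleic acids keep directing protein synthesis after injection, whereas a dose of enzyme is never topped up, which is the likely reason it takes so much more.

First, choose 1 ng as your target. Expect about two in three carriers to be healthy and wholly red. The penalty for going low is steep, since even 0.5 ng leaves most larvae mosaic. There is more room above, so miss towards 2 ng if you must miss. Save 10 ng for occasions when you can afford to lose about half the embryos.

Second, make the solution. Dose in ng over volume in nL gives µg/µL, so you need 1 µg/µL. Confirm the concentration on your lot sheet, then mix 1 µL of stock with 9 µL of ultrapure water on ice that morning.

Third, collect more eggs. Divide the larvae you want by the healthy fraction times the fully converted fraction. Here 60 ÷ 0.65 is about 92 carriers, and 120 gives a sensible cushion. Only half of your male's offspring are carriers, so inject 240 eggs.

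Fourth, aim for the cell itself before it divides. Protein left in the space under the chorion won't convert the embryo, even with TAT attached.

Fifth, score on day four alongside siblings that were left alone and siblings given a mock injection. A success has uniform mCherry and no GFP. Checking only the red channel would let mosaics through. If the fish look well but are mainly mosaic, use twice as much next time. Cut back if death and malformation are clearly above control levels.

The dosing evidence is limited to one commercial lot and one reporter, and nobody should assume where between 1 and 10 ng toxicity starts. With spare eggs, run 0.5, 1, 2 and 5 ng and keep whichever yields the most usable larvae.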